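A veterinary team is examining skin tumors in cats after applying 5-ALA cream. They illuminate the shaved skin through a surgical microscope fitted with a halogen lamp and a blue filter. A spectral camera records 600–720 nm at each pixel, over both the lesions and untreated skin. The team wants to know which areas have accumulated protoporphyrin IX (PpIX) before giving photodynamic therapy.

**1. Skin autofluorescence declines over this range. Should the fitted background be required to decline too?**

No. Lamp light escapes through the blue filter and reflects from the skin. This component climbs with wavelength, persists after dark and response corrections, and may dominate. Neighboring pixels can therefore slope in opposite directions. Forbidding a rise inflates residuals and probably understates weak PpIX.

**2. What model should the team use?**

They should fit F(λ) = a·PpIX(λ) + ΣcₖPₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. Only a and cₖ are held nonnegative, while the offset and slope are free. Experience with this model is limited, so they should examine residuals on untreated skin and shiny spots, adding curvature only for persistent structure.

**3. When does a pixel count as containing PpIX?**

It counts when a exceeds h, its 99.99% confidence half-width, roughly four standard errors. The squared standard error is the PpIX diagonal entry of s²(AᵀA)⁻¹, with residual variance s² and design matrix A. One universal cutoff would ignore how sensitivity varies with blood content. Detection alone does not establish malignancy.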